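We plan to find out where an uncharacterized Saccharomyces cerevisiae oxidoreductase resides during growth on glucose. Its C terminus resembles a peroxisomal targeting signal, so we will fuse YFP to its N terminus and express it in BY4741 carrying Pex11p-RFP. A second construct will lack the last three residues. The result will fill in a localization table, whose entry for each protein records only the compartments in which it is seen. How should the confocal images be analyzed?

The analysis will use ordinary co-localization with the peroxisomal marker.

Images of puncta mislead when the aim is to compare how quickly tags deliver their cargo. PTS1-tagged VioE-YFP, for example, looks entirely peroxisomal in yeast while still making about a third as much pigment as it does with import blocked. Ranking tags therefore calls for a cleavable reporter, a competing cytosolic TEV protease and a measurement of peroxisomal against cytosolic RFP brightness. Our table records only the destination. A protein that arrives slowly earns the same entry as one that arrives quickly, so a protease would add nothing.

1. Grow three independent transformants of each construct to exponential phase in selective glucose medium, alongside unlabeled cells and cells with each fluorescent protein alone.
2. Collect confocal stacks of live cells with a 100× objective. Alternate the channels rapidly so that peroxisomes move little between exposures, and keep the settings constant and below saturation.
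3. Measure autofluorescence in the unlabeled cells and bleed-through in the single-color cells, and correct for both.
4. Outline the cells, then detect puncta separately in each channel, with thresholds fixed before the sample identities are revealed.
5. For each transformant, calculate the share of YFP puncta that overlap Pex11p-RFP and the share of marker puncta that contain YFP.
6. Estimate chance overlap by randomly repositioning the YFP puncta within each cell outline.
7. Process the shortened construct in the same way. Loss of its peroxisomal signal would indicate that targeting depends on the C terminus.
8. Note any clear YFP signal elsewhere in the cell, and show representative images of the separate and merged channels.

If the full-length fusion consistently overlaps the marker well above chance, we will enter it in the table as peroxisomal.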